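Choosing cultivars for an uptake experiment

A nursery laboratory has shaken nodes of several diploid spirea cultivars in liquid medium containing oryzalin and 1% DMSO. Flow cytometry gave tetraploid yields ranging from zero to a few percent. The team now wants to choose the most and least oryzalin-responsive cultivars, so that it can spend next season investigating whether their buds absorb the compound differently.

Establish that the cultivars differ in drug response before trying to explain it. Shaking with solvent alone can produce tetraploids, so the apparent leader may simply have more background doubling. That rate is poorly known and must be measured for each cultivar. Repeat the treatment beside equally large, identically handled DMSO-only groups, scoring ploidy as well as survival. Rank cultivars by treated minus control tetraploid yield per starting node, with confidence intervals. If these differences cannot be distinguished from one another, there is no sound pair to choose yet.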